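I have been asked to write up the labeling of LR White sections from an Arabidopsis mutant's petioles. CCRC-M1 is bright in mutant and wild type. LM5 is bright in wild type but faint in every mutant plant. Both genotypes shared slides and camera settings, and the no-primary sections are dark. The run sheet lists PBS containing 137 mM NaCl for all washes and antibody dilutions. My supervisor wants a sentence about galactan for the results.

Images like these arise when a primary binds an accessible wall epitope, stays attached through washing and is picked up by a fluorescent secondary. Dim walls can therefore reflect either the tissue or a loss during labeling.

A faint rat LM antibody beside a bright mouse CCRC antibody makes me look at the buffer. The 500 mM NaCl common in CCRC protocols can make LM and JIM binding unreliable. Had that been used, I would relabel with 100 mM NaCl in the washes and secondary diluent before interpreting anything.

This run used ordinary PBS at 137 mM, so that cause is absent. The bright wild type on the same slides also shows that LM5 and the anti-rat secondary worked. I have no reason to change the buffer or run a salt comparison.

I will measure background-corrected wall fluorescence in matching tissues, treating each plant as a replicate, and report less accessible LM5 galactan epitope in the mutant. I will leave total galactan open, since masking can also reduce labeling.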